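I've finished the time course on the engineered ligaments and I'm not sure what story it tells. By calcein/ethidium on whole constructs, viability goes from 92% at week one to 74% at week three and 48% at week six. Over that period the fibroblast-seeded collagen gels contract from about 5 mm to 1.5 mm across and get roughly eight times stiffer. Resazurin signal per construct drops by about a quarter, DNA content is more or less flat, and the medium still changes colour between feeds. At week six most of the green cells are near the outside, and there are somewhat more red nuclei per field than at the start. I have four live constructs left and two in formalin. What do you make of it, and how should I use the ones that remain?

My best bet is that the constructs have compacted and matured, and that 48% overstates the death. In dense collagen, calcein AM can miss live cells while ethidium still labels dead ones, probably because calcein AM penetrates poorly. The matrix also scatters light. Going from 5 to 1.5 mm cuts the cross-section about elevenfold, so the same dead cells would give more red nuclei per field. If half the cells were dead, I'd expect far more red.

Flat DNA and continued medium colour change fit that reading, although trapped dead cells still contribute DNA. The resazurin drop could reflect slower diffusion or quieter fibroblasts. Some real core death from hypoxia remains possible, and you need cross-sections to settle it.

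Start with the two fixed constructs, since that costs no live material. Cut transverse sections at several levels for H&E and DAPI, plus TUNEL with a DNase-treated positive control. Intact, TUNEL-negative nuclei throughout point to a staining or imaging artefact, whereas a centre with fragmented or missing nuclei means real loss.

Then run resazurin on all four live constructs. Cut three into short lengths and split these lengthwise with a fresh blade before staining, leaving one length of each unsplit for comparison. Even small pieces can stain poorly, so loosen the matrix in half the split pieces with 1 mg/mL Collagenase P in serum-free medium for 1 hour at 37°C. Try one first, as gels may need less digestion than native tissue. Use about 2 µM calcein AM and 4 µM ethidium homodimer for 30 to 45 minutes, and image 30 to 50 µm below the cut face to avoid blade damage. Add Hoechst and score red nuclei over total nuclei, separately for rim and core, because crowded green cells are easily undercounted. Kill two offcuts in 70% ethanol and digest one, to confirm that ethidium reaches the centre and digestion doesn't remove dead cells. Only a live control tests calcein, so include fresh tendon or ligament if you can. Keep the fourth construct for a repeat.

If the exposed core is green, even if only after collagenase, your story is compaction and stiffening with largely preserved viability. Nuclei with neither green nor red suggest failed staining. If the core is dead by nuclear counts and histology, report the viable rim thickness and try thinner constructs or rocking culture next time. Either way, avoid presenting the whole-construct percentages as a survival curve, because the region you could see changed over time.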